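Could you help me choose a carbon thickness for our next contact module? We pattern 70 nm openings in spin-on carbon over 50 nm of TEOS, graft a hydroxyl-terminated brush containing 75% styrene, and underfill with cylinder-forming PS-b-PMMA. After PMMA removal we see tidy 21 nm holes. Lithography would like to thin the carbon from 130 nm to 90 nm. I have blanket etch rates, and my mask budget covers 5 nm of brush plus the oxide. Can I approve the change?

Hold off, because your 5 nm allowance could be about tenfold too small. The same brush can make carbon prefer PS while TEOS still prefers PMMA. PMMA blocks then spread over the floor, their attached PS piles up on top, and your cylinder stops on a plug that wet development leaves behind.

First, find out whether you have that combination. Make brushed and unbrushed blanket pieces of both materials, apply lamellar PS-b-PMMA at 1.25 L0, where L0 is its period, and anneal. Under an optical microscope, islands mean a PS-wetting substrate and holes mean a PMMA-wetting one, provided PS is on top. That preference weakens in hot anneals, so let bare oxide show you what PMMA wetting looks like.

Second, predict the residue. With PS-wetting walls, expect tens of nanometers over a PMMA-wetting floor. If your walls prefer PMMA, this prediction is untested.

Third, and most important for your decision, measure the residue and the surrounding mask height by cross-sectional TEM after PMMA removal. Do this at both carbon thicknesses. My estimate rests on narrow evidence, and changing depth or fill may change the plug.

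Fourth, rebuild the budget around a directional oxygen breakthrough before the fluorocarbon etch:

Oxygen time = residue thickness / in-hole etch rate + overetch time.

Mask remaining = starting mask − oxygen-step loss − oxide-step loss.

Your blanket rates may overstate how fast a narrow hole clears, so check with a partially etched section. Apply the budget to the PS around the hole as well as the carbon.

Finally, transfer the pattern, strip, and inspect the oxide. Approve 90 nm only if the holes are open and on size, which is achievable even with a thick plug. If you run out of mask, a neutral or PS-wetting floor is worth trying, though its benefit has only been simulated.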